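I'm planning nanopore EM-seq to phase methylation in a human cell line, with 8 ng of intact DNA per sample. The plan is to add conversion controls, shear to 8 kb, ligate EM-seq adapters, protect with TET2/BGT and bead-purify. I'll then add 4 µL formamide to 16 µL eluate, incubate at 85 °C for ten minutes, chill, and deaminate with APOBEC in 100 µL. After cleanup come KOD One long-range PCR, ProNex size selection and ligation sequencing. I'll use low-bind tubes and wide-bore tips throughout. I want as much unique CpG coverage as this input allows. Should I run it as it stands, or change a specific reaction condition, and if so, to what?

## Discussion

Eight nanograms is about 2,400 haploid genomes, or a billion 8 kb fragments. That sounds ample, but only strands that carry both adapters, survive every cleanup and can be copied end to end contribute. At an overall recovery near one percent, template survival would limit unique coverage, and extra PCR could not restore it.

KOD One tolerates uracil, so the polymerase is reasonable. Reannealing of unique sequence is negligible at this concentration, and 8 kb DNA is little threatened by gentle pipetting. The 4 percent formamide carried into deamination is normal for the kit.

The hot denaturation is less comfortable. Tris that is pH 8 at room temperature falls to roughly 6.5 at 85 °C, and single-stranded DNA in low salt is vulnerable to depurination. A rough rate of one loss per million to ten million purines per second, applied to 4,000 purines for 600 seconds, gives 0.2 to 2 lesions per strand. A 300-base insert would usually escape, whereas about 20 to 90 percent of 8 kb strands could acquire a site that stalls a proofreading polymerase. Conversion controls could still look excellent, because only surviving molecules are read.

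Alkali separates the strands with much less heat and suppresses acid-catalysed depurination. About 20 mM NaOH exceeds the buffering of an ordinary Tris eluate and brings it to around pH 12. It can cleave existing abasic sites, but those strands were already poor templates, and this amount is compatible with the subsequent dilution into APOBEC buffer.

The denaturation is therefore worth changing. Replace the formamide with 4 µL of freshly prepared 0.1 M NaOH, incubate at about 50 °C for ten minutes, chill and deaminate promptly. Better long-template recovery is likely, though its size is uncertain. Confirm complete conversion with the planned unmethylated control in one library before committing the remaining samples.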